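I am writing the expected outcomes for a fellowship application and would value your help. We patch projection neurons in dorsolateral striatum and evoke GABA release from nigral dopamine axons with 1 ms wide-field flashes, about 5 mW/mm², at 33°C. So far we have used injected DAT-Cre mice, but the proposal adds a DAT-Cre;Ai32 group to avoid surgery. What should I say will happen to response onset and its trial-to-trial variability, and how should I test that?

Write this: "We expect longer mean latencies in Ai32 mice, with similarly low jitter in both groups."

It is tempting to predict that a slower response will also be more erratic. However, your flash should drive even weakly expressing axons reliably, just somewhat later. A delay repeated on every trial adds nothing to the standard deviation, and both groups use the same synapses.

For the test, keep your present light and temperature settings, flash every 30 seconds, and block ionotropic glutamate and GABA-B receptors. Time the current's onset from the start of each flash, sweep by sweep, and inspect the series for drift. Use each cell's mean as its latency and its standard deviation as its jitter. Run a separate Mann–Whitney test for each measure and give confidence intervals. Let pilot recordings supply the size of the delay, and report latency by route.

Phrase the jitter outcome as "no detectable difference," because the existing evidence is too limited to exclude a small one. Describe lower expression as the presumed explanation unless you measure it.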